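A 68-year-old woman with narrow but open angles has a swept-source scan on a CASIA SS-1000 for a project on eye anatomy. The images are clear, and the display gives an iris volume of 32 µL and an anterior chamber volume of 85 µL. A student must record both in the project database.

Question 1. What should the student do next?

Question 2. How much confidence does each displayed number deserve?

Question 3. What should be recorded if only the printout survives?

Answer 1. Extend the iris outline to the ciliary body junction on every radial slice. Pigment hides the root, so software usually cuts it short, and tissue far from the axis contributes most volume. Then restore the pupil margin and posterior pigment epithelium, and fix the angle apex and front of the lens. Get a second reader's check and recompute both volumes.

Answer 2. The chamber number is usually close, at about 1% too high, partly because the angle recess is placed too far back. The iris number is probably 7-10% too low. Clear images do not ensure correct boundaries, and rescanning would repeat the omission.

Answer 3. Adding 3-3.5 µL gives an iris of about 35-35.5 µL, and subtracting 1% gives a chamber of about 84 µL. Mark both as estimates, and try iris values of 32-40 µL in later calculations. These allowances are supported only for comparable software and older, unoperated eyes without iridotrabecular contact. Otherwise, derive an allowance by retracing scans from similar eyes.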